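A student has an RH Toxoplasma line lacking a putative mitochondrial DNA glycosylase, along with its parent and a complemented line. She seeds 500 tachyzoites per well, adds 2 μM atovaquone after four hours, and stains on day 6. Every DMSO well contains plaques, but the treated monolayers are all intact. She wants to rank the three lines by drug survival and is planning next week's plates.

Extend the treated cultures to about day 12, with atovaquone present from the end of invasion until fixation.

**1. Why is this better than trying a brief treatment?**

A repair mutant can remain alive under drug while growing too slowly to make a plaque by day 6. Extra time lets those survivors be counted. A pulse would tell her how the lines recover once the drug is gone.

**2. How can she tell whether waiting is worthwhile?**

She should search spare treated plates at high power on days 5 and 7 for healthy vacuoles clustered in uncleared monolayer. Since day 12 comes from a single lineage, she should follow those clusters until they become countable plaques, leaving her scoring plates untouched.

**3. How does she obtain the ranking?**

She fixes separate DMSO plates on day 6, before plaques merge, and all main treated plates together at the late endpoint. After crystal violet staining, she counts plaques of every size, calculates 100 × treated count / DMSO count for each line, and states both fixation times.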